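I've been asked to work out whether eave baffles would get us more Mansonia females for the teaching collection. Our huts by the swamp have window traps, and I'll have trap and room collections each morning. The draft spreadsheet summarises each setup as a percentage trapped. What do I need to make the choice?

I need specimens, and that percentage could climb just from emptier rooms. In anophelines, baffles can add roughly 20 points with no detectable increase in catch. Labs' findings disagree, and culicines like mine may really gain, so I'll check locally.

I'll run both setups concurrently, rotate baffles and sleepers, and keep trap and room counts by species. Then I'll estimate baffled-to-open ratios for each, adjusted for hut, sleeper and date. I'll request baffles only if the trap ratio's whole confidence interval clears one.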